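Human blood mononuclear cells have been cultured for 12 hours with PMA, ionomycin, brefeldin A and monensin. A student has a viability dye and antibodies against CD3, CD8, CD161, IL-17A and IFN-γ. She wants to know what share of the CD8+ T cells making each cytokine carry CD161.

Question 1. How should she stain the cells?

She should add anti-CD161 after permeabilization, together with the cytokine antibodies. The viability dye, CD3 and CD8 go on first. She then fixes and permeabilizes with a Foxp3/transcription factor buffer set, blocks Fc receptors, and stains with CD161 clone DX12, anti-IL-17A and anti-IFN-γ for 30 minutes at 4°C. That incubation and two washes use permeabilization buffer.

Question 2. Why not treat CD161 like the other surface markers?

PMA/ionomycin sharply lowers surface CD161, apparently through internalization, so responding cells can be wrongly scored as negative. DX12 still binds in fixed, permeabilized cells and recovers at least some of that signal.

Question 3. What should she report, and how certain is it?

For each cytokine, she divides the number of CD161+ producers by all producers in the CD8+ T cell gate, labeling the result as combined surface and intracellular CD161. Evidence for the extent of recovery is thin. She can check in a few donors whether this order brings the stimulated CD161+ frequency closer to the unstimulated frequency than surface staining does.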